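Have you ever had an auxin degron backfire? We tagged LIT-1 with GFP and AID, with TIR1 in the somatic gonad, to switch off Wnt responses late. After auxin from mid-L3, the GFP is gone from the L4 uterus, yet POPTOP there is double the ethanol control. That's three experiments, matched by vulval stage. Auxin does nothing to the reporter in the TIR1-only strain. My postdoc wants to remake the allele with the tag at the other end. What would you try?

I'd hold off on remaking the allele, because losing LIT-1 can brighten POPTOP in the L4 uterus by about this much. The GFP disappears, the effect repeats and your auxin control is clean, so the degron appears to work, and moving the tag would probably give the same result.

LIT-1 promotes nuclear export of POP-1, so depletion should raise nuclear POP-1 without removing its coactivator SYS-1. That represses many native targets but may drive more transcription from POPTOP's multimerized sites, so brighter need not mean more signaling. The direction varies with tissue and stage, so I'd check with these, in order:

1. Reduce lit-1 in the untagged reporter strain, by RNAi or a temperature-sensitive allele shifted for the last day. The same rise would largely clear your allele. Don't substitute wrm-1, which can slightly dim POPTOP.
2. Repeat auxin and ethanol treatments with sys-1 or pop-1 RNAi, started after the early gonadal divisions. The increase should disappear. POPFOP, the mutated-site reporter, should stay flat.
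3. Count uterine nuclei and measure intensity per cell. These cells still divide after mid-L3, so a fate change could produce more bright cells. If so, start auxin after the divisions.

Retag only if the tag misses a relevant isoform, which you can check against the gene model today, or if the strain has lit-1 phenotypes without TIR1.

To switch the response off late, put the degron on SYS-1 and keep your TIR1 driver. Allow for mCherry persistence, or use smFISH against the reporter transcript for a faster readout. Check POP-1 localization and a cell fate before drawing conclusions about native signaling.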